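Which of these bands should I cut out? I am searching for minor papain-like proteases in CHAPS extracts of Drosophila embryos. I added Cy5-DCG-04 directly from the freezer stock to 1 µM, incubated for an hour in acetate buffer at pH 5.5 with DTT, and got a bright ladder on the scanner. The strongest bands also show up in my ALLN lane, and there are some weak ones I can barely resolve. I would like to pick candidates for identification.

Most people would cut out the brightest bands, or compare against the ALLN lane and take whatever differs. Your brightest bands resist competition, so they are probably background, and comparing lanes will not uncover what they conceal.

Redo the labelling with hydrolysed probe first. What you have in the freezer is an ethyl ester, which can tag many non-proteases in extracts. The free acid can give a much cleaner lane.

To make it, add 2 µl of 1 mM stock to 16 µl water, then add 2 µl of 100 mM NaOH. Keep it on the bench under foil for one hour, no more. Use it straight away at 1 µl per 100 µl of buffered extract, keeping your other conditions. Give the control 10 µM ALLN for 30 minutes beforehand, and pick only bands that it suppresses.

This tip rests on limited gel evidence, so keep a pair of ester lanes alongside. If competed bands vanish after hydrolysis, check the probe by mass spectrometry. The intact acid should be 28 Da lighter than the ester.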